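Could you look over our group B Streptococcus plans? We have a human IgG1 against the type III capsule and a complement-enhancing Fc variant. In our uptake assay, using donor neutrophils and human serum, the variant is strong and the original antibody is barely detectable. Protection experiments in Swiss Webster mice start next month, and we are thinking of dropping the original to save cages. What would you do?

Keep the original, and titrate both antibodies with your human neutrophils in 2.5% Swiss Webster serum, alongside human serum. Give each serum its own heated control (56°C, 30 minutes) to show complement dependence. A wild-type IgG1 that seems inactive with human complement can work with mouse complement and protect mice, so your variant's lead may be overstated. Plan from the raw mouse curves. Because the evidence comes from one pneumococcal antibody family, check in your animals by giving the original at the variant's dose and about three times higher.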